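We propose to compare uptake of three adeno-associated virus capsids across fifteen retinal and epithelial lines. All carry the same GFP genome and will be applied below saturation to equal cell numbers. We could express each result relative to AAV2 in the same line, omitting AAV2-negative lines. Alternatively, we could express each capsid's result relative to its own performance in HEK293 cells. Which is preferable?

Unequal stock potency might seem the danger, but each stock goes on every line, so it won't alter the ordering of lines. My concern is that the first option's standard depends on something the test particles may not need. If a standard drops alone, everything divided by it appears to grow. Urine chemists see this when drinking lowers total solute concentration, and signals that don't dilute seem to increase after correction.

Capsids differ in their attachment requirements. A line that binds AAV2 poorly could therefore earn inflated scores or be omitted despite welcoming another capsid.

The precedent comes from vesicular stomatitis virus reporters. Lines failing the VSV-G control can be infected efficiently through other glycoproteins, probably because the obstacle is confined to VSV-G entry. Whether your panel behaves similarly needs checking, so take the second option and run all capsids, including AAV2, on all fifteen. Look for AAV2-negative lines that are positive with another capsid. Reproducible signal above background from any one shows that the line can report delivery. Retain those lines, and label wholly negative ones unresolved.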